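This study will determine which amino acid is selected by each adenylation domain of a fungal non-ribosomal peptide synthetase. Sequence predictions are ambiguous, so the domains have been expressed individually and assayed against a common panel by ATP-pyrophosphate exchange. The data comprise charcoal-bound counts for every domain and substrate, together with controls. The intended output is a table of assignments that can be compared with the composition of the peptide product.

Counts arise when an enzyme forms an aminoacyl adenylate and then converts it back to ATP using labelled pyrophosphate. If that return step is effectively absent, even the correct substrate yields no signal. Background counts will therefore be classed as unresolved, and neither constructs nor panel will be changed on that basis.

**Second screen.** Clear exchange profiles will stand. Every silent domain will be retested against the full panel by hydroxylamine trapping, which depends solely on forward adenylation. Reactions of 300 µL will contain enzyme (10 µM), amino acid (5 mM), ATP (10 mM), MgCl₂ (15 mM), hydroxylamine (150 mM) and Tris (75 mM), all at pH 8. Following 16 hours at 30 °C, each will receive an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuged supernatants will be read at 540 nm.

**Scoring.** Each substrate's no-enzyme blank will be subtracted. Hydroxamate substrates bind iron directly and will be assessed by exchange or mass spectrometry. Relative activity, within one domain and assay, will be 100 × net signal / highest net signal. The top substrate clearly exceeding the no-amino-acid control will be assigned provisionally, with initial rates deciding close rankings.

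**Confirmation.** Constructs bearing the cognate phosphopantetheinylated thiolation domain will be incubated with magnesium, ATP and substrate. The expected intact mass increase is n × (amino acid mass − 18.01 Da) for n residues. Because multiple attachment can conceal single loading, ATP and substrate will each be restricted to about two equivalents. Comparison with the product will allow for one domain supplying several residues.

**Interpretation.** The frequency of false exchange negatives is not established. A trapping-only positive will not prove irreversibility, since trapping also uses more enzyme and time. Only failure in both assays will prompt a review of panel coverage, folding and domain boundaries.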